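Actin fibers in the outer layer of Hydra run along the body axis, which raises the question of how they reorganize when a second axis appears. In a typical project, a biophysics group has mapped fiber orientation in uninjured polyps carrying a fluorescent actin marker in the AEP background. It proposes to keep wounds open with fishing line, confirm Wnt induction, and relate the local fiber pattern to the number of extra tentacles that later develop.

The marker's AEP background is the detail that puts this project at risk. Prolonged impalement induces Wnt genes in AEP as it does in Basel and 105, but ectopic heads follow only in those two strains. Fiber movements attributed to a new axis might therefore reflect healing alone.

Before imaging, test the parental stock alongside Basel. Remove both head and foot, promptly insert line across the midcolumn, and withdraw it after 12 hours. Score ectopic tentacles in each animal on the fourth day after injury, with impaled intact polyps as negative controls. To examine aboral wounds, thread trimmed columns lengthwise for the same period and then sever the oral half, whose regeneration would otherwise inhibit head formation.

If only Basel responds, stain actin in fixed Basel animals, or consider grafting or drug induction in the reporter, which this failure does not rule out. The preliminary test matters because evidence on strains is sparse, and its extension from transverse to lengthwise wounds is unconfirmed.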